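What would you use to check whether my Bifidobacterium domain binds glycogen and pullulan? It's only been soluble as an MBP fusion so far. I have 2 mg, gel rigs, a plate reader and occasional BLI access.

I'd use affinity gel electrophoresis. It suits large soluble polysaccharides, needs only a few micrograms of protein and works with the fusion. The catch is that MBP itself binds maltooligosaccharides and can interact with alpha-glucans, so you need MBP alone as a control, ideally from the same vector.

Cast native 7.5 to 10% acrylamide gels containing no polysaccharide, 0.1% glycogen or 0.1% pullulan. Load about 2 to 5 µg each of fusion, MBP and BSA, and run them together in the cold at around 100 V, without SDS or heating. Measure migration relative to BSA. Binding shows as slowing of the fusion beyond anything seen with MBP. Try 0.5% before calling it negative, and if it shifts, run a concentration series for an apparent affinity. Check the fusion's pI first, because a basic protein may need a different buffer to enter the gel.

If MBP shifts too, repeat with 1 to 10 mM maltose in the gel and running buffer. If it still shifts, try 10 mM maltotriose, which binds MBP more tightly, and check the MBP lane to see whether that works in a gel. A fusion shift that persists when the MBP shift disappears is good evidence for your domain. Losing both is inconclusive, since either sugar may compete for your domain as well. The most convincing follow-up is to mutate a predicted binding-site aromatic residue in your domain and show that the shift weakens.

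If the fusion smears or stays in the well, spin it hard or clean it up by size exclusion. Failing that, coat high-binding plates with each polysaccharide, block with BSA, titrate the fusion and MBP, and detect with anti-MBP. Pullulan can coat poorly, so a negative there means little.

I'd save BLI for confirming a positive, with biotinylated polysaccharide on streptavidin sensors and roughly 0.1 to 20 µM protein, treating the affinity as apparent. Whichever method you use, dialyse thoroughly first if you eluted from amylose resin, as leftover maltose could mask binding.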